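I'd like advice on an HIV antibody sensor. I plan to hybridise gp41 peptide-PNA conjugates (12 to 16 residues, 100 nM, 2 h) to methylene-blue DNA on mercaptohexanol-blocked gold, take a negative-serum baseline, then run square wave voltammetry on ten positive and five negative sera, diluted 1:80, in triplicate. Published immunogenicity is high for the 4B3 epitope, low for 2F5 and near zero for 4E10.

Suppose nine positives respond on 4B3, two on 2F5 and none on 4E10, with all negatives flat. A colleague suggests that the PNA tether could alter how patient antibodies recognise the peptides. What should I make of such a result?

The signal arises when bound antibody slows electron transfer from methylene blue, so enough antibody must reach an accessible peptide. As a rough estimate, serum IgG at 10 mg/mL becomes 0.8 µM at 1:80, and an epitope-specific fraction of 0.1 to 1% gives about 1 to 10 nM. A small electrode carries perhaps tens of femtomoles of probe, against 100 to 1,000 femtomoles of such antibody in 100 µL. Conjugate at 100 nM is in ample excess, and 2 h should suffice for hybridisation. Abundant antibodies should therefore register within tens of minutes, while those a hundredfold rarer could be missed. That limits the meaning of a flat trace without upsetting the ranking.

The tether could hide terminal residues or alter peptide conformation. To produce this pattern artificially, however, it would have to suppress common antibodies to 2F5 and 4E10 while sparing 4B3, and happen to reproduce the order expected independently. The same linkage clearly permits recognition of 4B3 and, in two sera, 2F5, while the flat negatives argue against nonspecific binding to PNA. The concern has most force for 4E10, whose hydrophobic epitope normally lies against a membrane and has no positive response here to validate it. Even so, such antibodies are rare enough that none in ten is expected from a working sensor.

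The result is best read as specific detection of patient antibodies, following the known immunogenicity of these epitopes, with no sign of meaningful tether distortion. 4B3 is the useful diagnostic probe of the three, although nine of ten is only a preliminary sensitivity estimate. Spiking monoclonal 4E10 into negative serum would be needed only to support the stronger claim that these patients lack detectable antibodies of that type.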